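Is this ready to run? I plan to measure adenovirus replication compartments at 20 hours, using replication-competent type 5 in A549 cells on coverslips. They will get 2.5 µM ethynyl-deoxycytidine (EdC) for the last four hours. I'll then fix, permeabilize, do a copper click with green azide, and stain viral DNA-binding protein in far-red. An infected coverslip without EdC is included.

Copper toxicity is the common objection, but your cells will be fixed before they meet any. The less obvious question with a fed label is whether the host can put it into DNA. Certain pairings of cell and analog fail, probably at the activation step, and make active replication invisible. EdC in HEK293 or HER911 is such a pairing. Adenoviral DNA there must be labeled another way, with 5-vinyl-2′-deoxyuridine and an intercalating acridine orange–tetrazine, since regular tetrazine dyes fail too.

That problem requires a host that doesn't incorporate the analog, and you are using A549. These cells label replication-competent adenovirus well with EdC at exactly your concentration. Run the plan as written, set background from the coverslip without EdC, and measure the green compartments that coincide with the antibody stain.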